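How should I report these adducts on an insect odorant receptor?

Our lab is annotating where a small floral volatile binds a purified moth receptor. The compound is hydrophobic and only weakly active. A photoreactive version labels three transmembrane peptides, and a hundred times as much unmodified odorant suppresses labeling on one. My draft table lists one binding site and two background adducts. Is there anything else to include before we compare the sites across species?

Best answer: Change "background" to "unresolved." The suppressed peptide is your strongest candidate, but the experiment cannot exclude the others. Competition depends on each compound's free concentration divided by its dissociation constant. If the probe binds a hundred times more tightly, your excess merely draws level and removes at most half the labeling. A roomy cavity might also accommodate both compounds.

Add a column for saturation. Vary the probe over its active range in roughly threefold steps, and calculate modified area over total area for each peptide. Favor signals that appear early and flatten, however small they are. Recheck suppression with as little probe as you can reliably detect.

Add another column for independent support, such as cryo-EM density, simulations or mutations that alter odor responses. Search one or two helical turns around each adduct, and compare the pocket linings across species. An unsuppressed site with saturation and outside support deserves follow-up, although it could still prove probe-specific.

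Nobody knows how often competition misses real sites, as the evidence is sparse. If your receptor has an established pocket, see whether your criteria recover it.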